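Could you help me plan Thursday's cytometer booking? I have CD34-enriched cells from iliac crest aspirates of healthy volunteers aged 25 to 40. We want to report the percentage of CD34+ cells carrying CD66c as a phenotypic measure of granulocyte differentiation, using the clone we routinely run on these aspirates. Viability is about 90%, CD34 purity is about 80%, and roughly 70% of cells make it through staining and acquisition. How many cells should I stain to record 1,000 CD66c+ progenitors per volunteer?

Plan for a small positive population, as you normally would, and stain about 150,000 cells per volunteer.

Expecting CD66c to be rare causes trouble in second-trimester fetal liver. There, CD66c and CD33 are broadly expressed on CD34+ cells, so positivity cannot be read as commitment and excluding either marker risks losing stem cells. Your cells come from adult marrow, where a few percent is the usual expectation, and you already use this clone on this material. Ordinary planning applies.

1. Choose a cautious planning frequency. I have assumed that 2% of CD34+ cells are positive, but substitute the low end of your own records.
2. Divide the desired events by the product of gate frequency, viability, CD34 purity and recovery. This gives 1,000 / (0.02 × 0.90 × 0.80 × 0.70), or about 100,000 cells. Staining 150,000 leaves a margin. Frequency is the least certain input, and halving it doubles the requirement.
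3. Block Fc receptors, then stain with your titrated CD45, CD34 and CD66c antibodies and a viability dye. Reserve extra cells for a CD66c fluorescence-minus-one control, and prepare your usual compensation controls.
4. Gate live singlets, followed by CD34+ cells with dim CD45 and low to intermediate side scatter. This keeps residual mature granulocytes out of the count. Set the CD66c threshold using the control.
5. Acquire until you have 1,000 positive events, which means about 50,000 CD34+ events at the assumed frequency. The relative counting error will be roughly 3%.
6. Report CD66c+ cells as a percentage of live CD34+ cells for each volunteer, along with the event counts.

You can book a normal session with your existing panel.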